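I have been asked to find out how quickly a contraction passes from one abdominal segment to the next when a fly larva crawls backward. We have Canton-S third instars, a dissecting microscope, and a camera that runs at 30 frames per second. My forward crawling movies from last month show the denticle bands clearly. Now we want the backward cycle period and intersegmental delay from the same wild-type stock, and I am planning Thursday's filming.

Timing data come from runs of consecutive waves, and an undisturbed larva rarely makes more than two going backward. A poke acts only briefly, and glue may not hold on moist cuticle. I need a stimulus that stays put, so I will tie one filament of dental floss around the thorax and leave it on. That should give bouts of 3–10 backward waves.

The loop goes ahead of the first abdominal denticle band, indenting the body without cutting it. Tightness is not standardized, so I will practice on spare larvae first.

After 30 seconds on 0.8% agarose, I will film the inverted dish for 1–2 minutes and keep straight bouts of at least three waves. The dominant frequency f of A7's length gives the period, 1/f. Each segment's unwrapped phase relative to A7, in degrees, divided by 360f gives its delay. The slope across segments should be about a tenth of a cycle per segment.

I will call this constriction-induced backward crawling, since spontaneous reversals may differ in speed.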